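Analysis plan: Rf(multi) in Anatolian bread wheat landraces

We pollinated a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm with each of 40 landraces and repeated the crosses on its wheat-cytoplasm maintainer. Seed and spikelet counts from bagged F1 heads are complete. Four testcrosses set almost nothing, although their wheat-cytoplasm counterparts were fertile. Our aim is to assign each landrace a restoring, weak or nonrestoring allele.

The four landraces will remain unclassified until backcrossed, because a functional Rf(multi) can give a nearly sterile F1. Fertile controls implicate the cytoplasm but cannot place the fault on 1BS. We will pollinate each sterile F1 with the maintainer, select 1B + 1RS.1BL progeny by markers, and score bagged heads beside a known single-dose restorer. Recovery to about 2 seeds per spikelet, at unchanged dosage, will count as restoring. We expect this outcome, although the evidence is limited. A nonrestoring call will require sterility through further backcrosses and with a second tester.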